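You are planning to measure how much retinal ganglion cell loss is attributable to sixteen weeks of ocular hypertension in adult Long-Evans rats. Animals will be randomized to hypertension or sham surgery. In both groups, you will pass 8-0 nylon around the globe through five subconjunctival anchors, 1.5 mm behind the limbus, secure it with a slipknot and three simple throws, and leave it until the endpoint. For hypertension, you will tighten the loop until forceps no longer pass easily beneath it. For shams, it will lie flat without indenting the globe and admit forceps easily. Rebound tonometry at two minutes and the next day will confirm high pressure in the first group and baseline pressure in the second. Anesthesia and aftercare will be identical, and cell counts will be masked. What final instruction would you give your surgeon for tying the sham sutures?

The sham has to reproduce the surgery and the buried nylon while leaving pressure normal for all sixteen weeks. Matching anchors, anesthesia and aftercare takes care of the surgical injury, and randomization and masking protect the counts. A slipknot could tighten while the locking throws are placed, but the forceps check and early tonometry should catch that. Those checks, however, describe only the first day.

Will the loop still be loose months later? The fit at surgery cannot tell me, so I have to rely on the few experimental findings on how these sutures behave. A flat loop often appears to tighten, roughly doubling pressure within three to five weeks despite normal early readings. This happens even after the eye has stopped growing, and the cause has not been identified. Using adults therefore does not protect me, and I have no basis for calculating a safe allowance of thread.

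If my shams become hypertensive, they may lose ganglion cells too, shrinking the very difference I want to measure. Nothing in the planned readings would reveal it. I am unsure how many would be affected, but leaving room is cheap, and the error cannot be repaired at the endpoint.

I would tell the surgeon to tie each sham very loosely, so that the exposed segments stand visibly clear of the conjunctiva after the final throw, and to retie any that lie flat. Because some loose loops still raise pressure, I would take weekly readings in both groups through week sixteen, with a preset rule that a sham counts only if at least 80% of its readings stay below 20 mmHg.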